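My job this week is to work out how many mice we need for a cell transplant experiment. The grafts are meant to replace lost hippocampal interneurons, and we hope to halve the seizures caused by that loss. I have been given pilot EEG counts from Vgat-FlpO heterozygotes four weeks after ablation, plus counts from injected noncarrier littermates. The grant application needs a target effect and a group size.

Everything depends on how many seizures the loss actually causes, and this pilot cannot tell me. Vgat-FlpO carriers can seize after injection and implantation alone, at rates close to those weeks after ablation. Subtracting noncarriers would count that background as something the grafts should repair. The evidence for it is slim, but ignoring it could be expensive. Sample size scales with the inverse square of the effect, so if half the apparent excess is background, I need about four times as many mice.

I will first request carriers randomized to delayed ablation or control treatment after identical surgery. They need two weeks of recovery, at least a week of baseline video-EEG, and continuous recording until at least four weeks after ablation.

For the week when we would assess grafts, I will calculate A, the ablated carriers' mean change in daily seizures minus the control carriers' mean change. Our target is A/2. For 80% power at two-sided 5% significance, each group needs roughly 16σ²/(A/2)² mice, where σ is the standard deviation of individual changes.

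If baselines contain seizures, our application can describe ablation only as worsening epilepsy.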